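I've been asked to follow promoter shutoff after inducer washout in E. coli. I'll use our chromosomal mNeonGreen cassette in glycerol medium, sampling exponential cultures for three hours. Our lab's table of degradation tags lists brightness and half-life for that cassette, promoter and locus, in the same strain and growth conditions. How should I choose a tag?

I'd be trusting figures gathered beforehand, which mislead when they come from a different class of subject. Ordinary mice, for instance, set too high a marble-burying baseline for mothers with pups. Likewise, plasmid data can recommend AAV when it would black out a single-copy reporter, probably through degradation before maturation. Reports vary, so anyone making that jump should check, starting with ASV, which can halve mNeonGreen in about an hour.

But that error needs a gap between the system measured and the system used, and I have none. Our table already reflects my copy number, protein and expression level.

I'll simply read it, choose the fastest tag whose brightness leaves room for a clear fall above background, and run the washout. No extra tag comparison is needed.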